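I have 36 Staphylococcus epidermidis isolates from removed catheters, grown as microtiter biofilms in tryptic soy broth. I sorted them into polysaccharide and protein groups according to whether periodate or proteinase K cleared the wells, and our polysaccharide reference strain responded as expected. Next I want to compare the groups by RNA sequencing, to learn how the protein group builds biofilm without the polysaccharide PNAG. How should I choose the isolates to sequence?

Retype them with dispersin B first, because your protein group may include isolates that need PNAG. Periodate can leave PNAG-dependent biofilms intact even while clearing your reference, and protease sensitivity only shows that protein matters. Isolates needing both would blur your expression contrast.

Treat parallel washed wells with dispersin B, which cleaves PNAG (20 µg/ml, 30 minutes, 30°C), proteinase K (100 µg/ml, two hours, 37°C), or their matched buffers. Stain with crystal violet and calculate removal from blank-corrected absorbances as 100 × (1 − treated/control). Judge it against replicate scatter and known PNAG-dependent and PNAG-independent strains. Check production with an anti-PNAG dot blot.

For your PNAG-independent group, choose blot-negative isolates that only proteinase K detaches. Compare them with those that only dispersin B detaches, and keep isolates sensitive to both as a third group. Harvest RNA under the same growth conditions.

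Some labs see no periodate resistance, so your labels may survive. Find out by including periodate wells and looking for blot-positive isolates that withstand it but yield to dispersin B.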